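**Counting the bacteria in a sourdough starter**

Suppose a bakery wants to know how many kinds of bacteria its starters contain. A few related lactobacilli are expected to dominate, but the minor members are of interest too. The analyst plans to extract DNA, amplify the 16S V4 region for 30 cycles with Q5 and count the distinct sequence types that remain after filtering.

A quick count could include organisms that don't exist, because PCR chimeras look like new types and as many as half can escape UCHIME. High fidelity is no safeguard: in a simple V4 mock at 30 cycles, Q5 can give about 8% chimeric reads to the less accurate AccuPrime's 1%.

Since sourdough need not follow that order, amplify a known lactobacillus mixture with Q5, AccuPrime and KAPA HiFi, and score chimeras against the reference sequences. Among enzymes with adequate yield and denoised accuracy, use the least chimeric for every starter, cycling only as much as yield requires.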